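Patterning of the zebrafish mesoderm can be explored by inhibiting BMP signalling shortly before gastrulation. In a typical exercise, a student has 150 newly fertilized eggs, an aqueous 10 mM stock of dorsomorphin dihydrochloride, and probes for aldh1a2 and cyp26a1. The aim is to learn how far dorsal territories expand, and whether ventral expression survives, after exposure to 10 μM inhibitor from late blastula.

Take the chorions off before adding the inhibitor. Although small molecules are often assumed to cross them freely, embryos left enclosed are reported to respond much less to this treatment, leading the experimenter to underestimate BMP's contribution.

Digest the chorions of all embryos, including controls, with 0.5 mg/mL pronase about 3 hours after fertilization. As soon as the first ones collapse, wash through three changes of E3. The freed embryos must remain submerged in dishes thinly coated with 1% agarose. Between sphere and dome, use a wide, fire-polished pipette to move about 30 into 5 mL of E3 containing 5 μL of stock or water. Grow them in darkness at 28°C and fix at 85% epiboly.

Successful treatment produces moderate dorsalization. Strong aldh1a2 staining spreads towards the ventral midline, and the ventral cyp26a1 domain disappears.

The influence of the chorion has not been quantified and should not be assumed for free-base dorsomorphin in DMSO. To assess it, score intact and dechorionated clutchmates, each exposed to drug or vehicle.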